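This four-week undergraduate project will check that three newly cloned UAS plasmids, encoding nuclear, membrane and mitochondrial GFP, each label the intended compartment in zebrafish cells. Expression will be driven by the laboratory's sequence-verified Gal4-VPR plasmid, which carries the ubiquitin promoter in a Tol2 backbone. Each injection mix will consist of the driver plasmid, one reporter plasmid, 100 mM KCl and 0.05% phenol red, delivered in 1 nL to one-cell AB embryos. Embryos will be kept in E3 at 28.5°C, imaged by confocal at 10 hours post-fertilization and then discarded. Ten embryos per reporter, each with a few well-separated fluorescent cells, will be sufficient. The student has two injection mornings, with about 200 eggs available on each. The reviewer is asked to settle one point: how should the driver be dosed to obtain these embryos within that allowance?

The injected DNA first has to reach the cytoplasm, and some will be stranded in yolk or lost with damaged eggs. About 200 eggs gives roughly 65 per reporter each morning. Assuming a beginner loses half, ten usable embryos requires about a third of the survivors, with a whole morning still in reserve.

During cleavage, plasmid is partitioned unevenly. The mix contains no transposase, so the Tol2 arms will not drive integration, and expression should be mosaic, as desired. Driver and reporter could end up in different cells, but coinjected plasmids tend to be inherited together. An extremely dilute driver would therefore add little except a risk of blank embryos.

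Transcription begins at around three hours, leaving about seven for Gal4-VPR to accumulate and for GFP to be made and mature. That is normally enough with a ubiquitin promoter and a strong activator, although it also argues against a trace dose. The activator can additionally tie up transcriptional machinery and harm heavily loaded cells. This would matter for raising larvae or founders, but these embryos are discarded at the end of gastrulation and need only a few healthy expressing cells. A modest dose should suffice, while a titration would split the eggs into small groups to find an optimum the project does not need.

Finally, excess GFP could spill outside its intended compartment and make a sound construct look faulty. Mosaic inheritance supplies a wide range of brightness, so this can be handled at the microscope.

The driver should be given at a single conventional low dose, about 10 pg per embryo (10 ng/µL in 1 nL), with a typical 15 pg of reporter in each of the three mixes. Localization should be judged in isolated, moderately bright cells. These amounts are typical starting values, but confidence is fairly high that they will provide the embryos within the two mornings.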